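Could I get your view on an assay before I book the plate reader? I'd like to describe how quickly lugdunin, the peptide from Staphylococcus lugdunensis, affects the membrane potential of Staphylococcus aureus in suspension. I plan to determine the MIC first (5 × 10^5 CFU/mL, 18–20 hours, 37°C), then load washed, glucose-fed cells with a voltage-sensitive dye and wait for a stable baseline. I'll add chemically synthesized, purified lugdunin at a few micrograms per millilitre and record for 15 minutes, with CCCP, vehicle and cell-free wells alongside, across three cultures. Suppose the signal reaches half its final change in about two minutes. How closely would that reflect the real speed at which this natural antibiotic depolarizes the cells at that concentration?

My first question is whether synthetic lugdunin differs from the natural molecule. It is a small, defined cyclic peptide, and its thiazolidine epimers interconvert whichever way it is made. Correctly synthesized, purified material should therefore act at the same speed.

Next I wonder about the dye, since its redistribution adds a delay that vehicle subtraction cannot cancel. That delay would need to approach a minute or more to dominate, whereas a dye such as DiSC3(5) typically responds within seconds to tens of seconds in S. aureus. A much faster CCCP response would support this, provided the cell-free wells show that direct quenching isn't responsible.

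I also notice that the dye assay will probably contain far more cells than the MIC test, leaving less peptide per cell. That matters when quoting multiples of the MIC, but the rate remains valid for the stated dose and density.

I would therefore take two minutes as a good approximation of the real depolarization timescale under your conditions, probably slightly long because of mixing and dye lag. Book the reader, sample every 5–10 seconds from addition, and report it as the fluorescence half-time, with cell density and buffer, since fluorescence isn't strictly linear in voltage.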